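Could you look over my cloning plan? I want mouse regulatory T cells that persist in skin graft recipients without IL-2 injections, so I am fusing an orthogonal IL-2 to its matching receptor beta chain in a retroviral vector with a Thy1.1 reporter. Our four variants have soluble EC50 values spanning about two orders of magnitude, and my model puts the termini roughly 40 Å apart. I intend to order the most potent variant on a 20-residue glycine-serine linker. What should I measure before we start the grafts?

Order all four variants, including the one that looks useless in solution. Soluble potency can rank these fusions backwards, with a weak ligand sustaining the cells while a potent one leaves them nearly starved. Nor does tethering make them equivalent: it favors binding, but does not keep the receptor available. A tight binder may engage soon after synthesis and get the receptor degraded, although that explanation is untested.

1. Cross every variant with glycine-serine and CD25-derived linkers of about 15–26 residues. Ligands can prefer different linkers, so one linker cannot rank them.

2. Transduce, withdraw IL-2, and include starved and IL-2-fed controls. Stain phospho-STAT5 at 15–18 hours after transduction and around day three.

3. Read the Thy1.1-negative cells in each well too. Signal there means the construct is activating neighbors.

4. Divide the Thy1.1-positive fraction on day five of withdrawal by that on day one. Choose on this enrichment, confirmed by Bcl-2 and dye dilution, because a construct can give one good phospho-STAT5 reading and still fail to support the cells.

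5. Investigate failures before reaching for higher affinity. An early peak that fades, with Socs2 and Cish induced, points to feedback. Low signal throughout, with transgene RNA present and neither gene induced, points to an upstream block. In that case, compare surface and total fusion protein, since Thy1.1 does not report receptor abundance.

6. Confirm that the winner still responds to native IL-2 and other common gamma-chain cytokines. Before grafting, restrict it to regulatory cells, because self-support can make autoreactive conventional T cells more damaging. Foxp3 knock-in is one route, which you would need to validate in animals.

I would provisionally bet on a weak variant. The evidence is narrow, however, and gives no optimal affinity, so let your own panel decide.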